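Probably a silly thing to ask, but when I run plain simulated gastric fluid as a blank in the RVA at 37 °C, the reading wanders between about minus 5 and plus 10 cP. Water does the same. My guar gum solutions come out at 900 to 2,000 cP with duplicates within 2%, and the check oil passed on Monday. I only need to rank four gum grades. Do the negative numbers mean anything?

No, the negative numbers are just noise around zero, and nothing is wrong. Water and simulated gastric fluid are both about 0.7 cP at 37 °C, which produces too little torque for the RVA to resolve. Small fluctuations in friction and the electronics therefore push the reading either side of zero.

Your 15 cP of wander is under 2% of your thinnest gum solution, and the check oil and duplicates show that the instrument is working where you need it. Keep zeroing as usual, and record the blank as below the measuring range without subtracting it.

Go ahead and rank the grades at the same concentration on a dry basis, with the same speed and reading time. Keep hydration time the same too, and check that each trace has levelled off, because a coarse grade can look thinner simply by hydrating slowly. If two grades fall within about 5% of each other, run three separately prepared solutions of each before calling the order.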